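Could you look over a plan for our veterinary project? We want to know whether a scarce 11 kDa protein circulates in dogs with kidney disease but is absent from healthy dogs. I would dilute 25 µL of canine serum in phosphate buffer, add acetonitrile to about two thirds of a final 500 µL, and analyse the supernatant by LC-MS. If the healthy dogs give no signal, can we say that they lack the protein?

Not from that plan alone, because you would not know whether the protein survives your cleanup. In human serum diluted twentyfold, small, scarce markers mostly stay soluble with water and 60–65% acetonitrile while most abundant protein precipitates. PBS or 50 mM phosphate at pH 7.5 eliminates that separation. In dog serum this is a risk to check, since heavy loss could erase a low healthy level while leaving a high one visible.

Spike pooled canine serum with intact protein, including a level near your detection limit. Combine 25 µL portions with 175 µL of water, your buffer or 140 mM NaCl, then add 300 µL acetonitrile. After an hour at 20 °C, spin for 10 minutes at 12,000 × g. Dry both fractions, take them up in the same buffer, and assay each for target and albumin.

Keep phosphate only if it equals water for recovery and albumin removal. Should every diluent lose the target, try 45–70% acetonitrile in water. Once the low spike comes through, run the dogs and report negatives as below that demonstrated limit.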